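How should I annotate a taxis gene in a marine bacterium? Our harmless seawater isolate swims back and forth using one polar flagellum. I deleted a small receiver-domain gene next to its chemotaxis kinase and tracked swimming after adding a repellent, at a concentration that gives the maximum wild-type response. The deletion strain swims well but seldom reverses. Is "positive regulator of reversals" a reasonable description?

It might be, but rare reversals do not establish weak signaling. In Myxococcus xanthus, losing the inhibitory FrzE receiver raises reversal frequency under weak stimulation and nearly stops reversals under strong stimulation, apparently from excess signal. Your organism uses a different motor, so treat this as a possibility to test.

Measure reversals per tracked time in the parent, your deletion and a kinase null, from plain medium up through your current dose. Add several points near half the dose at which the parent plateaus, and keep the delay after addition constant. A mutant that stays low throughout fits your annotation. One that starts above the parent and then falls below it suggests a lost inhibitor.

If you see that crossover, weaken the pathway in the mutant while keeping the repellent high, ideally by removing a nonessential amplifier if one is known. Returning reversals would support excess signal, since further weakening should not rescue an underactive pathway. An activated receptor allele, if available, lets you check for the same collapse without possible repellent toxicity.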